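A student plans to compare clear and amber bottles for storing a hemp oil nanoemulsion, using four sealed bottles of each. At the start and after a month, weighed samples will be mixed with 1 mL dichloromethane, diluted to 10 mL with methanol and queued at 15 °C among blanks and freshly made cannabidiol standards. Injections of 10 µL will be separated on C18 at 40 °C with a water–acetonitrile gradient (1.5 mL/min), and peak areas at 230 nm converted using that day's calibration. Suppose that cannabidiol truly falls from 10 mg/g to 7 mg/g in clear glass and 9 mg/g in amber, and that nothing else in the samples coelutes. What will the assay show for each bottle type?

The assay will show about 10 mg/g in both bottle types at the start, falling to about 7 mg/g in clear glass and 9 mg/g in amber. These are losses of 30% and 10%.

Dichloromethane and methanol break the emulsion and dissolve the cannabidiol. With nothing coeluting, its peak area is proportional to its concentration, which the sample weight and final volume convert to mg/g.

Could small shifts in flow, temperature, injection volume or wavelength imitate or hide a loss? They can alter raw areas, but fresh standards run in the same queue under the same conditions, so any change between the two dates cancels in that day's calibration. Drift within a run and injection scatter are typically around 1–2%, or roughly 0.1–0.2 mg/g here. That is far below the 2 mg/g gap between bottle types, and it would not favour either type.

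The four replicates will therefore scatter slightly around the true values and show that amber bottles lose about a third as much cannabidiol as clear ones.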